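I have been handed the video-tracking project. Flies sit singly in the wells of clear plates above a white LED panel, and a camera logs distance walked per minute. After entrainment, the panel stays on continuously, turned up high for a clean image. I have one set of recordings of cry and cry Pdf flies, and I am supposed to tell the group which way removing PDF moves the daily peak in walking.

A quick answer could credit PDF loss with an advance that would become a delay if I dimmed the panel. Brightness sets the phase of these double mutants while scarcely affecting cry controls, whichever instrument watches them.

I need plates at roughly 30, 300 and 1,000 lux inside the wells, equally warm and identically entrained, with about 30 flies per genotype per level. I will fit day-two cosine peaks while rhythms last, then bootstrap the circular genotype difference across levels. Unless its sign holds everywhere, my answer must name the illumination.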